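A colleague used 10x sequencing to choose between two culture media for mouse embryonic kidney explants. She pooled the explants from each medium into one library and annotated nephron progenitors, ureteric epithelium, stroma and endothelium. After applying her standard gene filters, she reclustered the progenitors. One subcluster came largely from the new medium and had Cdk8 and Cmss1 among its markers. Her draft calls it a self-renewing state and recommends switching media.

A technical effect on a library tends to appear in all its cell types, however different their biology. Cmss1 and Cdk8 can show this pattern in mouse droplet data, and standard filters let both through. By examining progenitors alone, the draft cannot tell such an effect from a new state.

She should return to the full object and compare media within each of the four populations. Genes that at least double everywhere, or halve everywhere, need review. A coordinated pathway should remain, as the medium bathes every cell. A few genes with nothing in common should be dropped from the variable features along with Cmss1, Cdk8, Gm42418 and Malat1, with their counts preserved.

She should then rescale, repeat PCA and clustering, and set the new loadings, markers and library makeup beside the old. Suspicion of these genes rests on observation, so their presence alone does not disprove her subcluster. If it retains a coherent self-renewal signature, it merits replicate libraries before the lab changes media.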